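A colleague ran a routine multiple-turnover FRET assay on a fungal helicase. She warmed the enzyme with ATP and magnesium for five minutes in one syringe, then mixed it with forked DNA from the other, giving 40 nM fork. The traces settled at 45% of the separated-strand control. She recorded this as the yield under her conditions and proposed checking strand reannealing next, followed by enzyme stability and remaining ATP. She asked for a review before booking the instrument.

Go ahead with the reannealing check as proposed. A low plateau can be a product of the setup when a helicase is first equilibrated with DNA, without nucleotide, and then started with ATP. In that case, trying ATP preincubation comes before other explanations. Her enzyme already spent its five minutes with ATP and magnesium and met the fork only on mixing, so DNA-first loading cannot account for this shortfall.

She should mix the two separate strands at 40 nM each, in reaction buffer at the assay temperature, and follow the return of FRET. If they pair on the timescale of her traces, reannealing competes with unwinding. Lowering the fork to a few nanomolar should then help, because strand pairing slows with dilution. An unlabeled capture strand is another option, although it may also sequester the helicase.

For stability, she can hold the enzyme at assay temperature for different periods before testing it. She should also measure the ATP left at the plateau, since hydrolysis began in the syringe. Recording 45% as a yield under stated conditions is correct.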